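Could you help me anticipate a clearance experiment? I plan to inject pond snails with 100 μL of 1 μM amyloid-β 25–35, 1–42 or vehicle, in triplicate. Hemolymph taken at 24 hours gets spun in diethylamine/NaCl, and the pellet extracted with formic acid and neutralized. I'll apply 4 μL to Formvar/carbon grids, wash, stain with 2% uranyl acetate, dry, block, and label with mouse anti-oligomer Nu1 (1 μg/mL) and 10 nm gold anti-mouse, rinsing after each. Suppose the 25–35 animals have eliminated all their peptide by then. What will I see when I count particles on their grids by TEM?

If the 25–35 peptide is gone, those extracts contain no injected amyloid-β for Nu1 to bind, so they should label like the vehicle extracts.

Gold can also land where there is no antigen, because either antibody may stick to the carbon film or to extracted snail protein. Could that make cleared animals look positive? It would have to be heavy enough to swamp real labelling, or consistently greater on the 25–35 grids than on the vehicle grids. The first is unlikely, since you block before labelling, use the primary at a modest 1 μg/mL and rinse after each antibody. Those conditions usually leave only scattered particles. The second would require the injection to leave much more sticky material in the hemolymph. The whole dose is 100 pmol, roughly 0.1 μg, and you are supposing that none remains. Both groups therefore put essentially the same snail proteins through the same extraction and labelling, and whatever sticking occurs is already included in your vehicle count.

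Count equal areas in randomly chosen fields and compare particles per unit area, treating each independent hemolymph sample as a replicate. Small counts fluctuate, so a few extra particles on one grid will mean little. If 1–42 oligomers persist at 24 hours, those grids should carry clearly more gold and show you what real labelling looks like.

On the 25–35 grids, you will see some uranyl-stained hemolymph debris and occasional, mostly isolated 10 nm gold particles, with many high-magnification fields probably empty. **The count should be low and about the same as in the vehicle controls.**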